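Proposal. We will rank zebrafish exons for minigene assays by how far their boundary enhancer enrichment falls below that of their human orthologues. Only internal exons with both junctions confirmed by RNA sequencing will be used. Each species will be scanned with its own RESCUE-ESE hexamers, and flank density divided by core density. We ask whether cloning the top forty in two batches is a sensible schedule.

Review. Misplaced boundaries are the obvious concern, but the confirmed junctions dispose of that. My concern is that the two sides are scored against separately predicted standards. Whatever is peculiar to one prediction then gets credited to the organism.

Here the zebrafish list is mostly C-rich and A-poor, unlike many verified enhancers. It favours amino acids that are avoided near zebrafish boundaries, although those boundaries closely resemble mammalian ones. It will probably understate enrichment, even after division by the core, so both batches could be spent on false losses.

Schedule validation ahead of cloning. Compare each list's base composition with coding sequence and verified enhancers. Then regress amino acid frequencies on distance over codons 2 to 34, and rank-correlate the slopes with representation in the list, expecting a negative value. If the zebrafish list fails, put the human list and the shared hexamers through that test, since neither is proven in fish. Clone exons that rank highly under the common sets that pass.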